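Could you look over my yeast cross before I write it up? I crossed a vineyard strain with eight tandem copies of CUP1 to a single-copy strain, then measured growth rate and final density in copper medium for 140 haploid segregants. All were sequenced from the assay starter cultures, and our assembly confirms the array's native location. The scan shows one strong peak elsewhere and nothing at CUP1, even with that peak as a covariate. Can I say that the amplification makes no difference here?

Count CUP1 copies in all 140 segregants and test those counts within each genotype at your strong peak. Your scan asks who supplied the region, but a segregant can inherit vineyard flanks around a much shorter array. For now, you can say only that no haplotype effect was detected.

Divide mean deduplicated depth over the repeat unit by depth over single-copy flanks, using a reference containing one unit. Plot the counts by haplotype, then divide the gap between class means by seven, your parental gap. If that fraction is one half, a scan needs about four times as many segregants, assuming linearity. Instability varies, so let your own reads settle this.

Check which combinations of count and peak genotype you have. For each readout, fit growth = a + b × copies + c × genotype + d × copies × genotype, and report both backgrounds' slopes with confidence intervals. Refit with categorical counts to look for a plateau, and with only vineyard-haplotype carriers to separate dosage from neighboring variants.

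Finally, compare otherwise identical clones in the responsive background, including one with a single copy, and recount during the assay. Your claim stands only if these tests rule out a meaningful effect.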